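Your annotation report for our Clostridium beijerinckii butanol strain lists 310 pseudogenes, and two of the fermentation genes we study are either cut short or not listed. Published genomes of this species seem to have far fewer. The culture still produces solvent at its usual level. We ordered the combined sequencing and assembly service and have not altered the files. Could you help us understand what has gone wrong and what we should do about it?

The likeliest cause is small insertion and deletion errors in the assembly we supplied, rather than a change in your strain. Long reads can miscount the runs of A and T common in Clostridium, creating false frameshifts that are annotated as pseudogenes. Normal solvent production supports this, although we need to confirm it.

Please send us your order number and the two gene names, and hold off using the gene calls. We will inspect the reads at both genes, check the polishing, then repolish and reannotate, adding short reads if necessary. A sharp fall in pseudogenes would confirm the explanation. We will also search the assembly and raw long reads for both genes, in case of a gap or different name. At such low GC, assemblies built from short reads first can omit poorly covered regions. Many are fine, so if yours was built that way, we will check it against a polished long-read assembly.

If either gene still looks broken, Sanger sequencing of a PCR product will settle whether the mutation is real.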